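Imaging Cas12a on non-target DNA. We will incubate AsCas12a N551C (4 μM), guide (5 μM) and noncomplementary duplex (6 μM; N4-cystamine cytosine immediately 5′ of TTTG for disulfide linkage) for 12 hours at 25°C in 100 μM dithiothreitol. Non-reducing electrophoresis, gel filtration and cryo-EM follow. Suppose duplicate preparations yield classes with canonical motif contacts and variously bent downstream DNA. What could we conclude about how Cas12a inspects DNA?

Guide at 5 μM and DNA at 6 μM both exceed the 4 μM protein, so most Cas12a can be loaded and linked, leaving roughly 1 μM guide and 2 μM duplex for gel filtration to remove. Without complementarity, no stable R-loop should form, and the tether retains an otherwise fleeting encounter.

The first concern is that dithiothreitol exceeds the DNA disulfide about seventeenfold and could consume it. At a rough exchange rate constant of 0.1 to 1 per molar per second, 100 μM reductant gives a half-life of about 2 to 20 hours, while itself being depleted by air oxidation. PAM binding, however, places the cysteine beside the linker at an effective concentration plausibly in the millimolar range, ten or more times that of the reductant. Correctly docked DNA can therefore link competitively. Some yield may be lost, but the non-reducing gel measures this, and partial conversion is sufficient for imaging.

The second concern is that the mutation or tether might disable the enzyme or impose an unproductive pose. To overturn the interpretation, it would have to displace the PAM or force the downstream bend. Canonical motif contacts argue directly against displacement. The attachment also lies upstream, roughly 1.5 to 2 nm from the start of the downstream DNA, with the protein-gripped PAM in between, so it has little leverage there. A range of bends further suggests that this DNA remains mobile. Cleavage of a similarly tethered matching target would confirm activity, but nothing described suggests inactivation.

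The structures would support the conclusion that guide-loaded Cas12a recognises the PAM and samples bent conformations of the adjacent DNA without needing a guide match, plausibly helping to expose the first bases for testing. The classes would not establish the order or lifetimes of these states, and a claim of base flipping would require density resolving those bases.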